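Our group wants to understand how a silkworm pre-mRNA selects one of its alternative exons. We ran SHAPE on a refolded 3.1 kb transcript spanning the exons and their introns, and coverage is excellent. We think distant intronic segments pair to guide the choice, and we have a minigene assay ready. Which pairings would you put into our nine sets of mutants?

I would take them from two full-length predictions, one using your reactivities and one ignoring them, both without distance limits. A pairing that exists briefly during splicing may lose to local hairpins after refolding. SHAPE restraints then work against it, and neither deeper sampling nor minor parameter tuning reliably restores it.

As an untested starting split, choose the three likeliest shared helices and the three likeliest unique to each prediction. Reactive strands or nearby alternative partners should not cost a thermodynamics-only helix its place. Check each by disrupting and restoring pairing in your minigene.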